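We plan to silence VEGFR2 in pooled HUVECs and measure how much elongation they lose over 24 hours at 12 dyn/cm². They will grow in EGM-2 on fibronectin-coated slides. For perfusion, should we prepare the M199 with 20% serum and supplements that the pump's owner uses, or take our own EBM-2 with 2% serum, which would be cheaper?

You'd be choosing the cells' environment on price, in an experiment that asks what they can't do without. Such dependencies aren't always fixed properties of a cell type, and a change of environment can remove one while leaving the behavior intact. In your case, the cheaper reservoir should give silenced cells that elongate about as well as controls, and you would probably blame the siRNA or write off the receptor.

Use the M199. HUVECs need VEGFR2 for normal elongation and alignment there, but not in EBM-2 with 2% serum, even though flow still phosphorylates it. The richer recipe isn't the explanation, because the requirement also appears in M199 with only 2% serum. Nobody knows why, and the comparison comes from a single laboratory.

Make up M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Grow the cells in EGM-2 as planned, and change over four hours before starting the pump. Include Tie-2 knockdown, which impairs both responses in either medium, as your positive control, and report the VEGFR2 effect as measured in M199.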